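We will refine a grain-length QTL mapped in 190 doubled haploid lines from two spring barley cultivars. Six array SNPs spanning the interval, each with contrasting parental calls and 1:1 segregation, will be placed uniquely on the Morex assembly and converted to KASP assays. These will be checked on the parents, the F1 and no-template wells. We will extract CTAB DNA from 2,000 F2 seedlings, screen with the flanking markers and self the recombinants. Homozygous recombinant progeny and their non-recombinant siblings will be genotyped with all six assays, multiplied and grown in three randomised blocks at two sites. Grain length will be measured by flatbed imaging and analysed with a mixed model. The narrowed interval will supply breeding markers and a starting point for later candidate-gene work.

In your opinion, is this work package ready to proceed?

Fine mapping succeeds when there are enough informative crossovers and their effects can be measured reliably. Two thousand F2 plants represent 4,000 gametes, so an interval of 5 to 10 cM would yield roughly 200 to 400 recombinant chromosomes. Barley recombines very little around its centromeres, and an inversion between cultivars could also suppress exchange. Either could leave a physically large interval, but tightly linked markers would still serve breeding, and the package promises only a starting point for gene identification.

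Marker conversion is another possible weakness, because array probes in a repetitive genome can detect paralogues or presence and absence variation. Here, contrasting parental calls, 1:1 segregation and unique placement on Morex together support single-locus behaviour. Doubled haploids cannot show whether heterozygotes will be distinguishable, which is essential in an F2 screen, but testing each KASP assay on the F1 addresses exactly that point. CTAB DNA is normally adequate for this chemistry.

Six markers divide the region into only five segments, so marker spacing will probably limit resolution before the supply of recombinants does. That still offers useful refinement, and the fixed lines will remain available for denser genotyping during later candidate-gene work.

The phenotype could mislead if it were scored on single segregating plants, since grain length depends heavily on maternal hull tissue and growing conditions. Using multiplied homozygous lines at two sites avoids this. Other grain-length loci will segregate among families, but non-recombinant siblings provide a reasonably matched background, and independent recombinants in each segment help average out the remainder. Flatbed imaging is precise enough for an effect that was already detectable in 190 lines.

The work package is ready to proceed as planned, because each plausible risk is either covered by the design or compatible with its stated aims. A narrower genetic interval and usable breeding markers are likely, although the final physical size remains uncertain until the crossovers have been located.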